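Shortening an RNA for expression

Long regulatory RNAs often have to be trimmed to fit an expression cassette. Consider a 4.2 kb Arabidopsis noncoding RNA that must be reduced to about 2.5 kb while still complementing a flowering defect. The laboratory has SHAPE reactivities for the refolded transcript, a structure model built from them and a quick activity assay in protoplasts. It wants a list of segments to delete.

A hasty deletion list would treat reactive stretches and self-contained hairpins as expendable, and could remove half of an essential long-range helix. The model depicts the majority conformation in vitro. Strands that meet only briefly, or with a protein's help, may appear unpaired or locally paired, even after resampling or minor parameter adjustments.

Map possible contacts before choosing boundaries. Generate full-length ensembles with and without the reactivities, with no cap on pairing span. List distant helices found in both, only with SHAPE, and only without it. Order each list separately by pairing probability, and provisionally protect both strands of its leading entries. An entry from the unrestrained ensemble keeps its protection however reactive it is, and whatever local partner it has.

Next, test entries from every list in protoplasts. A contact is supported when the compensatory double mutant clearly outperforms each single mutant and the product of their activities, taking wild type as 1. Place deletions around supported contacts. This procedure rests on limited evidence, and some contacts escape both predictions, so assay every shortened construct.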